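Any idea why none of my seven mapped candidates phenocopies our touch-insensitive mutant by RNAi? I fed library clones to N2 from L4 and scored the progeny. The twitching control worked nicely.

Most likely the RNAi never worked in the touch neurons. N2 neurons respond poorly to feeding because they take up little double-stranded RNA, and the unc-22 twitching control only shows knockdown in muscle. All seven candidates are still in play.

Repeat in TU3401, which expresses SID-1 in neurons in a sid-1 mutant background, or in an eri-1; lin-15B strain if the gene might act elsewhere. Feed from L4 at 20°C and score adult progeny blind, with ten alternating head and tail touches on about 30 animals. Include empty vector and a mec-4 or mec-18 positive control. If that control fails, the negatives still mean nothing. Sequence the clones too, since some library wells hold the wrong insert.

If the control works and the candidates don't, knockdown may be too weak, or your allele may be a gain of function that RNAi wouldn't mimic. Test heterozygotes for dominance. The gene could also be missing from your list, so check the interval for known mec genes and overlooked deletions.

With only seven genes, I'd order available null alleles now, touch-test them, and do complementation tests if your mutation is recessive. That may well be quicker than optimizing RNAi. Then confirm the winner by rescue or by recreating your mutation with CRISPR.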